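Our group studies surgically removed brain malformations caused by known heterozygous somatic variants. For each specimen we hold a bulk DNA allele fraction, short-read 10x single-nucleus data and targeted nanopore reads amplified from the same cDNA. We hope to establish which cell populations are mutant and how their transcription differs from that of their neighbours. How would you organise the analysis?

Make two sets of genotypes, and let only the one corroborated by short-read UMIs determine which populations are mutant. A recognised cell barcode and a confident consensus are insufficient, as together they can still overcall mutants severalfold.

For the permissive set, accept any variant-spanning long read bearing a retained nucleus's barcode. For the strict set, additionally demand that its UMI occur with that barcode in short reads assigned to the target gene. Within each, derive quality-weighted molecule consensuses and merge them into nucleus genotypes.

Benchmark every target, because the discrepancy varies and can go either way. The called mutant share should approximate twice the bulk allele fraction times the mean of (1 − 0.5^n), with n counting each genotyped nucleus's molecules. Demand more read and UMI support if calls far exceed this or appear in independently verified negative cells. Microglia do not qualify as such in cortical dysplasia, where laboratories disagree about them. Should they remain mutant in the strict set, examine DNA before removing them.

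Finally, draw on the larger permissive set for expression contrasts within established carrier populations. Verify directions against strict calls, and confirm central findings by joint DNA and RNA profiling where feasible.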